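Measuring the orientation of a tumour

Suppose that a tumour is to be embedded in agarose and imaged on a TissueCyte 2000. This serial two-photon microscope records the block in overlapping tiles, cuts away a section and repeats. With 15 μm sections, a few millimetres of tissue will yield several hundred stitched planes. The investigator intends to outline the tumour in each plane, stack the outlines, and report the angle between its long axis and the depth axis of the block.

That angle needs a reference other than the tissue. In TissueCyte 2000 stacks of tumours in agarose, adjacent planes agree within about 20 μm, yet the first and last are displaced sideways by up to a few hundred microns. The stack looks smooth, and aligning the outlines cannot distinguish this drift from real tilt. Spheres can, because all cross-sections of a sphere share one lateral centre.

1. Surround the specimen with fluorescent agarose beads about 90 μm across when embedding it, aiming for a few hundred per plane. Image the full depth.
2. Segment the beads and fit a radially symmetric profile to each, obtaining a centre and its uncertainty σ. Discard poor fits.
3. Pair nearest neighbours in consecutive planes, retaining beads present in at least two physical sections.
4. For bead b with centres x in planes i and j, write r = (x_bi − x_bj) − (d_i − d_j). Find all plane offsets d together by minimising Σr²/(σ_bi² + σ_bj²), with one offset fixed at zero. Repeat for y, since one axis can drift alone.
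5. Plot offsets and uncertainties against depth, comparing different sides of the specimen.

If the offsets are small against the precision required, use the stack as it is, but keep adding beads to later blocks. If regions disagree, look for rotation, deformation or stitching errors, which no single shift repairs. If all sides move together, subtract the offsets and check that beads excluded from the fit now stand upright.

A student might ask, "Does that guarantee the right angle?" It does not. The excluded beads cannot reveal a bias common to every bead, or a tumour moving within its agarose. Make the correction, then confirm the angle against an independent reference, such as a scan taken of the uncut block, before reporting it.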